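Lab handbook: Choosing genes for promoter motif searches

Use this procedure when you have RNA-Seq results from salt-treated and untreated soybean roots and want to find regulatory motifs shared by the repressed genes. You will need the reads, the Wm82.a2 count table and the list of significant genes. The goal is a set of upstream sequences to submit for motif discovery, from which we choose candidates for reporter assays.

1. Align the transcripts to nuclear and organellar rRNAs, flagging matches of about 90% identity over 100 bases. Wm82.a2 annotates dozens of ribosomal DNA (rDNA) segments as genes, often with unhelpful descriptions. Inspect borderline matches, because this threshold is untested.

2. Count induced and repressed genes with and without those models. Unequal residual rRNA can move them together through significance, fold-change, abundance and splice-variant filters. On limited evidence, they can supply a quarter to a third of one direction.

3. Plot each library's rRNA reads divided by total reads against treatment and extraction batch. If salt-treated libraries contain less rRNA, the flagged models will look repressed. Low, balanced fractions suggest little effect.

4. Drop the flagged models, then normalize and test again, so that rRNA does not influence library scaling. Retain ribosomal protein genes, which make true mRNAs.

5. Extract one promoter per locus from the revised list. Sequences upstream of rDNA models can be near-identical pieces of the same repeat, which could yield convincing motifs unrelated to salt regulation.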